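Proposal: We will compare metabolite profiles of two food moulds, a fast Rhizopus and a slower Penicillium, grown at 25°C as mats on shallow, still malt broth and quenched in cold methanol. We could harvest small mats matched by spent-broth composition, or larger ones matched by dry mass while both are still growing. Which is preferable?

Review: Both options draw on a fixed food supply, and cells lacking one ingredient can seem incapable of things they normally do. Retinal cells in buffer, for example, raise their nitric oxide signal under red light when given pyruvate, but appear unresponsive without fuel. Your larger mats might similarly lack metabolites through hunger, which you would attribute to species.

Take the first option. Oomycete mats can consume half their free amino acids by 20% coverage, and keep gaining mass once these are gone. For your moulds this is only a suspicion, so pilot each from 10% to 80% coverage, measuring amino acids, ammonium and sugar against uninoculated broth. Harvest while about half of the fastest-falling nutrient remains, and verify that in every dish.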